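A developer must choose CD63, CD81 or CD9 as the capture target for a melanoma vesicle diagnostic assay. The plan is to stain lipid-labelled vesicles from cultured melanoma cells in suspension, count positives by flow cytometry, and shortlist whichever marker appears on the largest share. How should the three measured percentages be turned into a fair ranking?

First measure CD63 in 100 µL, with 10 µg/mL antibody and 1 × 10^7 labelled vesicles. Each measured percentage equals the true percentage times the fraction detected, so unequal detection can reorder markers. For at least one clone and melanoma line, staining in 25 µL divides CD63 detection by about four while sparing CD81 and CD9. A true 25 µL ranking error can therefore survive titration, since doubled anti-CD63 adds nothing significant. Test each candidate antibody in both volumes at unchanged concentration and input, and rank on the 100 µL values wherever those are higher.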